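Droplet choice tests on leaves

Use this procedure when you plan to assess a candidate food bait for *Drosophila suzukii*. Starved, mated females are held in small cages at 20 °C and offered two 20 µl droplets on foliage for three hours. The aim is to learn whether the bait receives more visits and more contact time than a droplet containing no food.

1. Prepare both water and plain agar blanks, because they are not interchangeable. Agar draws at least fivefold more visits and over tenfold more contact time, and baits do not always clearly beat it. The cause remains unresolved.
2. Start with 12% agar, as behavior toward softer gels is uncertain. Check in a fly-free cage that it keeps its shape throughout.
3. Top up water droplets, which otherwise dry in 60–90 minutes.
4. Set up about eight cages each of bait with agar, bait with water, and agar with water. This is the essential step, since it reveals whether the blank affects your conclusion.
5. Confirm that winter morphs favor yeast over agar. This verifies sensitivity to strong preferences only.
6. Analyze each pairing separately. Never subtract an agar baseline, because agar visits depend on the neighboring droplet.
7. If the blanks score similarly, continue with replenished water. If agar leads and alters the bait's verdict, report both blanks and test an inert bead to learn whether any object draws the flies.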